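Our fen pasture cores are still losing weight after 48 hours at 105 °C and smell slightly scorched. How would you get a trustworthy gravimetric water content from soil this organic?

I'd dry small, fresh subsamples to constant mass at 60 to 65 °C in a ventilated oven. Whole peat cores can still hold water after 48 hours, but the smell suggests yours are also oxidizing, so waiting longer may never give a clean endpoint.

1. Check the oven with an independent thermometer and keep samples away from the element, since scorching can mean a hot spot.
2. Weigh each fresh core for bulk density, mix it quickly with any drained water, and immediately weigh out three portions of 30 to 50 g.
3. Spread them about 1 cm deep in tared tins. Expect two to four days of drying, and don't add wet samples partway through.
4. Weigh daily after cooling in a desiccator, because dry peat quickly regains moisture. Stop when the daily change is below about 0.1 to 0.2% of dry mass.
5. Give a few dried portions another 24 hours at 105 °C. Gentle drying leaves a little bound water, and this provides a conversion to the temperature most studies use.

Report the temperature and whether you used a dry or wet mass basis. Values well above 100% of dry mass are normal for peat.

Your current cores may still be usable. Break them up without losing crumbs and weigh every few hours at 105 °C. Damp centres and a loss that levels off indicate water, while a small, persistent loss suggests oxidation. Extrapolating that slow tail back to the start gives a rough upper estimate of dry mass. Losing 1% of the solids only turns a true 300% into about 304%, but discard anything visibly charred, and use fresh material for carbon analysis.

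Freeze drying is better if you also need the samples for chemistry, and a vacuum oven at about 60 °C is the fallback if weights still won't settle.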